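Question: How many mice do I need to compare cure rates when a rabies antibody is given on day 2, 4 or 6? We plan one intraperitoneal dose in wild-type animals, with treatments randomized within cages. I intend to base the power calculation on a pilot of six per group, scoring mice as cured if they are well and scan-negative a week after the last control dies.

Best answer: Cage effects often spoil these calculations, but your randomization keeps them from confounding treatment. Look instead at the input, which is a permanent outcome scored during a passing intervention. When something only stalls a process, failures move past the scoring date and get counted as successes. Here antibody may stall the virus, inflating your cure rates by different amounts in each arm and giving you the wrong sample size.

Even wild-type mice may gain only time from one dose. Rebound can come two to three weeks after injection despite clean scans, and death five to ten weeks after infection. Not every lab sees this, so find out by extending your pilot to about four months, with serial imaging and terminal brain RT-PCR.

Keep the three arms separate: earlier dosing usually wins, but scant evidence suggests that it sometimes loses. Six mice give very rough estimates, so calculate power across a range of rates compatible with the month-four survival.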